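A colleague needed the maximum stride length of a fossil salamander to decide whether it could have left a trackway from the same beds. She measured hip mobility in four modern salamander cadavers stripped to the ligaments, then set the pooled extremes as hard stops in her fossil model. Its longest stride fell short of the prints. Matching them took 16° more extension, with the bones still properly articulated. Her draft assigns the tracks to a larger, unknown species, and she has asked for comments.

The larger trackmaker rests entirely on those hard stops, which might forbid even the modern species' normal walk. A living salamander can extend its hip some 20° past a small cadaver sample, while individual cadaver limits can lie 40° or so apart. Support for these figures is limited, and they should not become a standard allowance.

The most useful revision is to obtain X-ray kinematics of the modern species walking, apply those poses to the fossil over a full stride, and recalculate footprint spacing. Simply enlarging the envelope is no substitute, since walking may use little of one rotation while exceeding another.

Until then, compare the required 16° with the spread of the four extension maxima, and with the margin by which the most mobile hip exceeds the others. Check whether cautious loading curtailed all four. Report stride length with the measured stops and with stops widened to reflect that variation.

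If plausible widening reaches the prints, the fossil remains a candidate. That would not identify it as the trackmaker, but stride length would no longer require another species.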